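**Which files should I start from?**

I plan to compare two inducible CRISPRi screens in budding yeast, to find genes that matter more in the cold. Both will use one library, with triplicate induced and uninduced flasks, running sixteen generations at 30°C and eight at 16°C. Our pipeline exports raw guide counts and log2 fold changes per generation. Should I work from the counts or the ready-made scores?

**Best answer**

Those scores have a proportion built in: twice the growth, twice the log depletion. When a calculation takes a relationship for granted, any error in it moves into the quantity being estimated. Virologists meet this when counting the genomes that found a cell's infection from two fluorescent colours. Assume equal colour shares when they are unequal, and the scarcity of two-colour cells is read as fewer founders.

Your temperature effect is exposed in that way. Guides that stop declining early would look cold-specific, while slow knockdown would favour the warm screen. Bacterial libraries can scale nonlinearly, but in yeast it is a suspicion to check.

So take the counts, and plot warm against cold log2 fold changes. A straight trend of slope two vindicates the scores. Otherwise, estimate each strain's doublings as culture generations plus its log2 fold change. Align these across all induced samples with cyclic LOESS, which assumes that most guides behave alike at both temperatures. Convert back to counts at the original read totals, leave uninduced counts alone, and test the interaction in DESeq2.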